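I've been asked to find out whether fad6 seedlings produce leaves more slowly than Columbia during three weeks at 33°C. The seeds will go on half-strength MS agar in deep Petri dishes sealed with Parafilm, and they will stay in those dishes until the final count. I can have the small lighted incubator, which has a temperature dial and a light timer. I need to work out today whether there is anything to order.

Three weeks at 33°C makes me think about humidity. Potted Columbia and fad6 kept that long above about 32°C need air at roughly 80% relative humidity or higher to continue growing, at least anecdotally. If these were pots, I would aim for that level, and I wouldn't call a stall in ordinary air a heat limit.

But these seedlings will spend the whole time in sealed dishes over a gel that is mostly water. The agar keeps the air around their leaves close to saturation, whatever the incubator air is like. There is also no potting mix to dry out between waterings. A humidifier would add nothing useful, and a comparison of watering methods has no meaning here.

So this is a normal plate experiment. I'll sow both genotypes in each dish, prepare matching dishes for our usual growth temperature, rotate the shelf positions and check the temperature where the dishes sit. I'll count leaves weekly and treat each dish as a replicate. I have nothing to order, so I'll book the incubator as it is.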